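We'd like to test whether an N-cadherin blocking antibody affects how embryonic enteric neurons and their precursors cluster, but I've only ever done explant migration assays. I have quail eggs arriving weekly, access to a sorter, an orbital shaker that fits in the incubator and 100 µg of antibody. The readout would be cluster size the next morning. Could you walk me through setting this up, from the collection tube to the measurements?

I'd run an antibody-free pilot first, to find a density range where cluster size is steady. Dissociate guts gently with collagenase, avoiding trypsin with EDTA, which strips N-cadherin. Sort HNK-1-positive cells into serum-coated tubes containing medium, let them recover for an hour at 37°C, spin at 300 g for five minutes and count live cells.

Resuspend in calcium-containing medium, such as DMEM/F12 with N2 and B27. Start with about 90,000 cells in 300 µl (0.3 million/ml) per well of a low-attachment 24-well plate. Match density across conditions and sorts, because above roughly 0.5 million/ml clusters tend to be smaller and more numerous, which could pass for blocking. If yields are poor, use a few thousand cells in stationary low-attachment U-bottom wells and score compaction instead.

Compare untreated cells, matched control IgG and blocker, ideally in triplicate. Confirm that your antibody blocks avian N-cadherin and is azide-free. Titrate 10, 25 and 50 µg/ml in single wells first, which uses about 26 µg and leaves enough for three triplicate experiments at 25 µg/ml. Preincubate for 30 minutes on ice, then rotate at about 75 rpm at 37°C with 5% CO2.

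Photograph at seeding, two hours and the next morning, since cells can overcome an early block. Swirl clusters to the centre, then measure them blind in Fiji with a fixed size cutoff, tallying smaller clumps separately. Record median diameter, cluster number across the whole well and viability, so toxicity isn't mistaken for blocking. Treat each independent sort as one replicate.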